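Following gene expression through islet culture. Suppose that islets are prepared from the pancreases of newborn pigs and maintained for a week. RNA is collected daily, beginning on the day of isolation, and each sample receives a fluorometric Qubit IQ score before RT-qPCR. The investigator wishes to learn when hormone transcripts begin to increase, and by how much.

The first two harvests fall on days 0 and 1, when RNA from these islets is heavily degraded. Expect an RNA integrity number (RIN) of about 2 to 3, with wide scatter on day 1. The dye-based IQ score can nevertheless look acceptable, for reasons that are unknown. On limited evidence, samples with this mismatch amplify late or cannot be quantified, so improving RNA could be misread as rising expression.

Measure RIN on a Bioanalyzer before reverse transcription, regardless of IQ. Using equal RNA input, plot raw reference-gene Ct against RIN, and set the threshold where Ct starts to increase as RIN falls. Remove samples below it, and confirm that integrity is similar across the days being compared.

Even an intact early sample contains RNA from contaminating acinar cells and does not represent islets alone. By day 3 those cells are barely visible, which makes it a workable starting point, although not necessarily the earliest. When the first harvests fail as a whole, report changes from day 3 onward.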